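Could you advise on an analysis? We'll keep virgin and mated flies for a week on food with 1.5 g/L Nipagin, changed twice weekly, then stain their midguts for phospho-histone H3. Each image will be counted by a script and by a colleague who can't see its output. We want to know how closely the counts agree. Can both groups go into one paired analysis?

Scorer bias would be the obvious objection, but your colleague is blinded. What catches my eye is that your groups alter their housing differently, which can stress a control into resembling a treated sample. Virgin vials can grow microbial slime, probably because no larvae churn the food, and the resulting gut divisions can conceal a mating effect.

That may well happen in your vials, but it misleads only when virgins serve as the baseline for mated flies. You are comparing each image with itself, and a dividing cell needs counting whatever made it divide.

Keep your food and schedule, and include both groups. Plot each image's difference between counts against their mean, check whether disagreement grows with the count, and report the bias and limits of agreement.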